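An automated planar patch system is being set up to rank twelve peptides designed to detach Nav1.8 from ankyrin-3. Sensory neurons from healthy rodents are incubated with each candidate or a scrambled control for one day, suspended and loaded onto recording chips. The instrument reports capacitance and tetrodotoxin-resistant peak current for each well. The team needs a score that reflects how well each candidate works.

Each well yields G = peak current density/(Vtest − Vrev). As a working model, write G = B + A, where B is basal conductance and A is additional conductance that appears with sensitization and needs ankyrin-3 to persist.

A peptide that removes a fraction e of the dependent part leaves B + (1 − e)A. Its difference from control is therefore eA.

In resting neurons, A is near zero. Every candidate then scores near zero whatever its value of e, and filling more wells only measures that zero more precisely.

The protocol must therefore make A large. After the 24-hour peptide incubation, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C, ending immediately before recording. Prepare each chip's cells separately to keep delays brief and matched. Then calculate, within each culture,

Score = 1 − G(stimulated candidate)/G(stimulated scramble).

The model rests on little evidence, and suspending cells may alter their response. Put resting scrambled controls on every chip, and interpret low scores only when stimulation has clearly raised control conductance. Allow extra wells for the twelve comparisons.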